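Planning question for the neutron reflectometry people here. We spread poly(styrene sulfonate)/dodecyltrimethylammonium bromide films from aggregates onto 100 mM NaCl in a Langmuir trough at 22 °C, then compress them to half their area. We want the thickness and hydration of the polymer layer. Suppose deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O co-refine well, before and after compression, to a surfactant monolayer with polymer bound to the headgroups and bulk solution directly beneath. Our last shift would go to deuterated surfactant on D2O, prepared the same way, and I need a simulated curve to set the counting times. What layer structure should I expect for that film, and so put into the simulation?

The two measured contrasts constrain different things. Deuterated surfactant on air-matched water mainly counts surfactant at the surface, while ordinary surfactant on D2O shows where hydrogenous material displaces solvent. The question is whether the third preparation could put material somewhere that both have missed.

On spreading, the aggregates can dissociate into a film, remain attached to it or disperse into the subphase. The 100 mM salt screens the charges and should ease rearrangement and loss into solution, but it is identical in all three samples. Intact aggregates could also float or sink according to isotope. However, ordinary surfactant on D2O is the most buoyant combination and deuterated surfactant on air-matched water is the least. The new sample lies between them, so buoyancy gives me no reason to expect an extra layer.

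Halving the area then forces the film to pack more tightly or shed material. The excess could fold into attached bilayers or loops, which is the main alternative to consider. An appreciable coverage of those would raise the apparent surfactant amount on air-matched water and displace D2O beneath the headgroups. Both compressed datasets fit without that, so any expelled material has probably dissolved, collected at the barriers or formed patches too sparse to affect specular reflection.

Finally, the neutrons will see the remaining film differently. Deuterated chains nearly match D2O, leaving the hydrogenous polymer as a dip in the scattering length density profile. That should sharpen the estimates of thickness and hydration. A very dilute polymer tail could escape the existing fits, but it would scatter weakly here too, because the D2O measurement already had the same polymer contrast.

I would simulate air, a monolayer of deuterated chains, the headgroups with their bound hydrated polymer, and bulk D2O directly beneath, for both compression states. I would retain the co-refined thicknesses, volume fractions and roughnesses, changing only the isotopic scattering lengths. As a precaution, I would include a realistic background and set counting times where the curve is most sensitive to polymer thickness. I am confident of this layer sequence, though less sure of the exact hydration.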